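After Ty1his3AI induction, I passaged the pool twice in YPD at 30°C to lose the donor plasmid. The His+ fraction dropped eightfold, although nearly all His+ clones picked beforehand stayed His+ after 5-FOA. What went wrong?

Most likely the His+ cells were outgrown. Growth at 30°C suppresses new events, but the existing His+ fraction can fall with each doubling. Your 5-FOA result argues against HIS3 leaving with the donor, and an eightfold drop takes only three lost doublings.

1. Ty1 activity probably carries a fitness cost, though the mechanism is uncertain. Cells that induced strongly can recover slowly and carry several insertions, while those that lost the donor early or barely induced take over in YPD. Selecting for His+ first removes these competitors.
2. The denominator may have changed. If you counted totals on SC-Ura before and YPD afterward, only the second count included plasmid-free cells. Use SC-His and YPD at both points.
3. The clones you tested may have been unrepresentative, especially if you picked only a few large ones. Replica plate a whole early His+ plate to YPD, then 5-FOA, then SC-His to check for missed plasmid-borne events.

If the media matched and that plate stays His+, competition is the likely answer. You can check by counting His+ and viable cells at each passage to see whether the loss tracks doublings.

Next time, freeze an aliquot straight after induction and plate the rest on glucose SC-His at 30°C, with a dilution on YPD to get the frequency. Replica plate the His+ colonies to YPD for a day, then to SC-His with uracil and 1 g/L 5-FOA, and pool only at the end. If you must passage first, plate the cell number your starting frequency suggests, plus three and ten times as many. You can recover clones from your current pool on the same 5-FOA medium, but reinduce if insertion representation matters, since selection will not restore lost diversity.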